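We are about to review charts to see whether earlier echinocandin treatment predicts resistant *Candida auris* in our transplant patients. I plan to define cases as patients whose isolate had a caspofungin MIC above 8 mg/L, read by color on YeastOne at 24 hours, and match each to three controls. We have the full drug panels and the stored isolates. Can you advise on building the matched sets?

Fix the case definition before matching. Inhibited wild-type isolates can leave every caspofungin well pink, so false cases could dilute your association. Retest the off-scale isolates and, for all-pink rows, ignore color and take the lowest concentration with about 50% less growth than the drug-free well. Then check everyone's micafungin and anidulafungin color MICs, including those of prospective controls. Treat either above 0.25 mg/L as a suspected *FKS1* mutation. Evidence for these rules is limited, so confirm case status by sequencing and reference microdilution before you match.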